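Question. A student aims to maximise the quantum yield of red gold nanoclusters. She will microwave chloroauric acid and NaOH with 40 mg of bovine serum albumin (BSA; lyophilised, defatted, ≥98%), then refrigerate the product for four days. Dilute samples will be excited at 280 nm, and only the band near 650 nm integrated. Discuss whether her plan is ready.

Model answer. The protein's own fluorescence will not inflate the result, provided a long-pass filter stops its 340 nm emission from appearing in second order near 680 nm.

However, she treats one highly processed grade as the best form of a material. Purification can remove useful substances along with unwanted ones. Pure lactoferrin, a milk protein, can be a poorer yeast inhibitor than cruder powder, probably because it lacks active fragments.

Her BSA lacks bound fatty acids, which modestly improve cluster emission, probably through a more rigid or less polar environment. Her supposed maximum would be too low.

Among untreated albumins, she should prefer ≥98% BSA that has not been defatted. Better still, she should supplement her present grade with six palmitic acid molecules per protein, using 62 µL of 15 mg/mL ethanol stock before or immediately after synthesis. Against an ethanol-only sample of the same age, she can expect a gain of about a quarter.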